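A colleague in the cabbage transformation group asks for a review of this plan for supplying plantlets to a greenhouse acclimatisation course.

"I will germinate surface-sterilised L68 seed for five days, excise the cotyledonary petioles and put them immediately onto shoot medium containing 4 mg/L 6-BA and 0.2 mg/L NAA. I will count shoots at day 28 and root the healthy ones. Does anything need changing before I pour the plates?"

Your plan is sound, and the NAA should stay at 0.2 mg/L.

You may see a different recipe on the group's transformation plates. When L68 petioles go through Agrobacterium inoculation and co-cultivation, they lose roughly one to two thirds of their shoots. For GV3101 work without antibiotic selection, germinating the seed on 50 µM tenoxicam recovers some of that loss, although giving the same dose at later stages does not. Those explants also do better on 0.5 mg/L NAA.

Your petioles go immediately onto shoot medium and never undergo inoculation. Whatever share of the transformation loss belongs to the bacteria, the dip, the darkness or the change of medium, your cultures will escape it. The higher auxin level would actually work against you, because it nearly halves the shoots from uninoculated L68.

I would carry out the work as follows.

1. Surface-sterilise the seed and germinate it for five days on your ordinary medium. You have no inoculation loss that calls for a rescue treatment.
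2. Prepare shoot medium with 4 mg/L 6-BA and 0.2 mg/L NAA. Mark the auxin concentration on the plates so that nobody swaps them with transformation plates.
3. Cut the cotyledonary petioles consistently, leaving the seedling's shoot apex behind, and plate them promptly so that they do not dry out.
4. Incubate them under your normal regeneration conditions, removing any contaminated cultures.
5. Count shoots at day 28, and note the number of explants plated so that you can plan quantities for the next course.
6. Move healthy shoots to your usual rooting medium and grow them until they are ready for the students.

There is no need for mock inoculations or transgene screening, since all you require is healthy, ordinary plantlets. Go ahead and pour the plates as written.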